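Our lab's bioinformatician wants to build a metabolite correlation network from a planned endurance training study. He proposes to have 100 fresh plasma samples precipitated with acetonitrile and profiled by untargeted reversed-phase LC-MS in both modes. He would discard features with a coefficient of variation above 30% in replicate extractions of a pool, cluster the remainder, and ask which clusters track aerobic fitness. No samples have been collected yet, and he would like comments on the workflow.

His network will be shaped at the bench before any clustering starts. Independent measurement noise pulls correlations toward zero, and features that fail his precision filter disappear altogether. Plain acetonitrile makes both problems worse than they need to be. Although it detects slightly more features, it measures them less strongly and less consistently.

Bringing plasma to 1% (v/v) formic acid ahead of the solvent increases average signal in positive and negative mode. It also improves reproducibility, with positive mode benefiting most. Multiplying intensities in software cannot supply that precision, and acid added after extraction supplies only some of it, with no increase in signal.

The revised request should specify 5.6 µL of 10% aqueous formic acid mixed into every 50 µL of plasma, followed after a uniform interval by the usual precipitation. Blanks and pool replicates need the same treatment, so that his filter reflects the real samples. Mixing preparations could create clusters of features that merely respond to acid together. He should pretreat the whole set, then filter and build the network as proposed.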